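To purify large complexes from bacterial envelopes, one has to clear away the cell wall. I've been reading that digesting it only in intact cells can leave contaminants, probably tethered to wall that the enzyme never touched. Digesting after lysis can help. So adding a reagent doesn't guarantee exposure to it.

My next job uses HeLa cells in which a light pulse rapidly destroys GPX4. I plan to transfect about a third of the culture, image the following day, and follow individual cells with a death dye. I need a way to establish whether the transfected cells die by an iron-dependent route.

My target is probably enclosed too, and will seem unimportant if my reagent stays outside. For enzyme, read chelator, and for buried wall, read intracellular iron. But I can't lyse first when survival is the readout, so permeability has to come from the molecule.

Deferoxamine has little. Even given hours early, it can save bystanders while triggered cells die, which might persuade me to rule iron out. Other groups' findings vary, so I'll check it in separate wells. My deciding test will be permeable 2,2′-bipyridyl at 100 µM against 0.1% DMSO, present from 45 minutes before the pulse onward. I'll mark transfected cells first and tally them apart from bystanders.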